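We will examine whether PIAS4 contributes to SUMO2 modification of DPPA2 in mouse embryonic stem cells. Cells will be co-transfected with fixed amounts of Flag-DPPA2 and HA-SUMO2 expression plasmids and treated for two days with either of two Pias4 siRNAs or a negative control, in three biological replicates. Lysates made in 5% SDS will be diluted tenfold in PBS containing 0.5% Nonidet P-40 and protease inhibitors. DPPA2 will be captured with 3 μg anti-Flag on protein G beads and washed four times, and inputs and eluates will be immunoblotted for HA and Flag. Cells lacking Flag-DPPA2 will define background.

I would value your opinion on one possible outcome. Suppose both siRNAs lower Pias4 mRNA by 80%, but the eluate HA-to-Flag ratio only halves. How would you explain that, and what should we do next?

Let's imagine we wrongly credited PIAS4 and work backwards. Could knockdown simply have lowered construct expression? Dividing by Flag largely handles DPPA2 abundance. HA-SUMO2 supply would need to fall by roughly half with both siRNAs, and our input blots would show that, so it is unlikely to fool us.

What could happen after we take the inputs? SUMO proteases might strip DPPA2, or a SUMOylated partner might come down with it. But 5% SDS denatures proteases and separates partners, and the diluted lysate is still stringent. Neither is likely to create a twofold difference specific to knockdown.

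That leaves the step we haven't measured, between mRNA and enzyme activity. Losing 80% of the message needn't remove 80% of the protein within two days, and modification needn't scale with ligase abundance. Other PIAS proteins, or UBC9 alone, can also attach SUMO2.

With comparable inputs, we would read the halving as good evidence that PIAS4 contributes to DPPA2 SUMOylation, with residual PIAS4 and other routes plausibly supplying the rest. Next we should blot for PIAS4 protein and rescue with siRNA-resistant wild-type versus SP-RING mutant PIAS4. If substantial modification survives near-complete protein loss, we can co-deplete the other PIAS ligases.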